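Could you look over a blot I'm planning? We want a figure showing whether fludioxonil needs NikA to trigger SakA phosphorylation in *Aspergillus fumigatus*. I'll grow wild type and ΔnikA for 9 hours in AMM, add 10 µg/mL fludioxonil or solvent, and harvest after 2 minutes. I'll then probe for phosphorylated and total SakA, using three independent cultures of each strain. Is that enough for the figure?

Yes, that design will do. The thing I checked was whether your dose could activate SakA without the sensor. That happens in Afs35-background mycelium grown for 18 hours in glucose minimal medium with 0.1% yeast extract and treated for 15 minutes. There, ΔnikA partly responds to 10 µg/mL, and it takes lower doses to show the dependence clearly.

You are using 9-hour AMM cultures and a 2-minute treatment. Under those conditions, phosphorylation requires NikA even at 10 µg/mL, so your single dose answers the question.

Split each culture between drug and an equal volume of solvent. Stagger the additions so that every sample gets exactly 2 minutes, then freeze immediately and extract with phosphatase inhibitors. Run both strains on the same gel and normalize phosphorylated SakA to total SakA. Compare each treated sample with its own solvent control, and compare the baselines of the two strains as well.

Go ahead at 10 µg/mL. If wild type rises and the mutant doesn't, report that phosphorylation requires NikA under these conditions.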